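A formulator who sees a steady average particle size will usually take a nanocrystal suspension to be stable. However, the measurement is dominated by abundant small particles. A few crystals can grow into long needles, probably at their neighbours' expense, without registering in it.

Someone dosing mice with a carbon monoxide prodrug might likewise take an unchanged tissue level to mean failure. Effective doses can leave that level apparently flat, probably because the body's own variable store dwarfs the addition. What the cases share is a single number in which a large background overwhelms a small component that matters.

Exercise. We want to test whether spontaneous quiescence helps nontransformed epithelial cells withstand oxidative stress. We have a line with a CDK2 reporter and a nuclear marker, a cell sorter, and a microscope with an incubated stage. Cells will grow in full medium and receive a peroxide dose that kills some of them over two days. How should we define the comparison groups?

Solution. Two days leaves time for a group to become a mixture, and a mixture's average hides what happens to its minority. Stress turns many initially cycling cells quiescent and improves their survival. If most convert, they become the background, like the small particles or the stored gas, while deaths among persistent cyclers are the obscured component. Sorting once would understate protection and might suggest that there is none.

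Follow the formulator's remedy of looking at individuals, but do it continuously, because these cells must be classified before they die. Acquire images about five times an hour, for 16–24 hours before peroxide and 48 after. Call a lineage already quiescent if CDK2 is low at dosing, converting if it later loses activity or produces low daughters, and persistent if it stays active. Give each class its own Kaplan–Meier curve. Because early deaths accumulate among the persistent, also compare subsequent survival in cells classified after most conversions. Lastly, expose wild-type cells and p21 knockouts, which lack spontaneous quiescence, to peroxide and vehicle. A larger stress-induced loss in the knockouts would support protection.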